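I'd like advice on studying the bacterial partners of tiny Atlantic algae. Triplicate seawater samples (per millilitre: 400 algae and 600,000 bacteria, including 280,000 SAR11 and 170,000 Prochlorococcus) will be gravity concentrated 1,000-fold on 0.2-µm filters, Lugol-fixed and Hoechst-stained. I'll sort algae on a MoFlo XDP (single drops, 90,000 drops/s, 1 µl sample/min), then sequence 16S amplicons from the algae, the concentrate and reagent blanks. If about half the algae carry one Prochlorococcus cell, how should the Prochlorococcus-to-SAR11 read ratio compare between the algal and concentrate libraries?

Let's first work out what rides along in a sorted drop, because free bacteria could masquerade as partners. After concentration we have 600,000 bacteria per microlitre. At 1 µl per minute, that is 10,000 bacteria per second spread across 90,000 drops, or about 0.11 per drop. Most of each drop is sheath fluid. Algae arrive at only about seven per second, so they rarely coincide.

Each sorted alga therefore brings roughly 0.052 free SAR11 and 0.031 free Prochlorococcus, or fewer if the sorter detects and rejects some coincidences. With no association, we would recover about the concentrate's ratio of 0.61. Adding 0.5 attached Prochlorococcus per alga gives us 0.53 divided by 0.052, or about 10. To shrink that enrichment to twofold, we would need around sixteen times as many passengers, so chance co-sorting cannot hide it.

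Next we ask whether reads follow cells. Extraction and primer biases may differ between the two taxa, but they should largely cancel when we compare the same ratio in identically processed libraries. Algal plastid 16S may take a large share of the reads, but it dilutes both taxa equally, provided we classify plastids separately from cyanobacteria.

Finally, could the partners fall off during handling? Gravity filtration is gentle, and a cell dislodged within its drop is still collected. Even if we lost half beforehand, we would retain roughly ninefold enrichment.

We should therefore expect a much higher Prochlorococcus-to-SAR11 ratio in the algal libraries, roughly 10 against 0.6 before amplification bias, or about 17-fold enrichment. Some SAR11 reads are expected from shared drops and would not by themselves indicate a partnership.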